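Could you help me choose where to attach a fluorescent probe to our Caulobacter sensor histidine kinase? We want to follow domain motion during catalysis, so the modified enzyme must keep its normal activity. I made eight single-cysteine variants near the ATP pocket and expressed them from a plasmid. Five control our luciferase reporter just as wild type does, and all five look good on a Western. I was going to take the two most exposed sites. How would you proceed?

Measure autophosphorylation before choosing. A badly slowed kinase can still give full reporter output and a normal blot, so you could end up recording the motions of a damaged enzyme.

Purify all five, wild type, and a control with alanine replacing the phosphoaccepting histidine. Run [γ-32P]ATP time courses in the linear range at least three times, quantifying label and protein on gels. Divide each slope of background-subtracted label per protein by the wild-type slope. Rank by exposure only those variants with near-normal rates, and repeat the assay after attaching the probe.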